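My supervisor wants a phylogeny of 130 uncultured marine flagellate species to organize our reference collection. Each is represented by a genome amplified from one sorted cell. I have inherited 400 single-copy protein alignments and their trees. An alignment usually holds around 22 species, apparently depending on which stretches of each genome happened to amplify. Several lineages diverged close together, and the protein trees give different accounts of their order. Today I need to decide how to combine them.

A gene tree speaks only about the species it contains, and the best way to combine such trees changes with the amount and arrangement of what is absent. Mine omit about 83% each. Hybrid weighted ASTRAL would be my pick at 20–60% random loss, but from about 80% it can trail even ASTRAL-III. Shaky protein trees are not reason enough to weight.

I will draw a species-by-gene grid to see whether amplification really was haphazard. Blocks following clades would argue for support-weighted ASTRID. Otherwise, the unmodified trees go into Asteroid, unweighted ASTER and ASTRAL-III, and I will label any grouping they dispute. Asteroid is the likeliest of the three to be right.

Removing contaminant sequences could raise the gaps above 90%, where ASTRAL-III becomes undependable. I will recount afterward and, if necessary, expand its search with Asteroid's splits.

The reversal is known only from limited simulation. To check it here, I can simulate genes on a known tree, mask them with my grid, re-infer their trees, and score the methods on identical replicates.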